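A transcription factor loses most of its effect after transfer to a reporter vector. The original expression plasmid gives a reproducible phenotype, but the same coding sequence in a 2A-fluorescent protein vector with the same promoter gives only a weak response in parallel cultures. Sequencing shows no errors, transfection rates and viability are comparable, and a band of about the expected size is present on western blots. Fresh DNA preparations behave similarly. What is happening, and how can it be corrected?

The 2A design is the likely cause. Many proteins tolerate it, but a factor can lose most of its effect even when a close relative works in the same vector. Your results don't yet show why, but one candidate is the leftover 2A peptide. Ribosomal skipping leaves about 17 to 21 extra residues on the upstream protein, so if your factor comes first, it no longer has its native C terminus. That can disrupt an activation domain or partner binding while adding only about 2 kDa, which is easy to miss on a western. If the factor comes second, it gains just a proline plus any linker residues, which is less often harmful.

The next possibility is lower dose, because the same promoter doesn't guarantee the same amount of protein from a different transcript. Compare dilutions of both lysates on one blot, using an antibody against the factor. Check the whole membrane for the third possibility, incomplete skipping, which gives a fusion about 27 to 30 kDa larger that may be inactive or interfere with the free protein.

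The simplest fix for all three is to cotransfect the original, untagged plasmid with a separate fluorescent marker, at about four parts factor to one part marker. Keep total DNA equal in controls, and immunostain to confirm that marked cells overexpress the factor.

To find the cause, make two versions of the reporter plasmid, one with a stop codon directly after the factor and one with a stop after the final glycine of 2A. Neither should fluoresce, so cotransfect a marker and compare them with both existing plasmids. If only the version without the tail regains activity at similar protein levels, the tail is responsible. If both do, suspect the fusion or reduced expression from the longer reading frame. If neither does, compare the Kozak context, untranslated regions and backbone.

If you need a single vector and the tail is the problem, put the factor first with its own stop codon, followed by an IRES and the fluorescent protein. This preserves both ends, although the reporter will be dimmer. Moving the factor after 2A is better if you need bright fluorescence and its N terminus tolerates additions. For poor skipping, use P2A with a short flexible spacer, and for low dose, try a stronger promoter. These may not restore activity, so adopt one only if it matches the original plasmid's effect in parallel cultures.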